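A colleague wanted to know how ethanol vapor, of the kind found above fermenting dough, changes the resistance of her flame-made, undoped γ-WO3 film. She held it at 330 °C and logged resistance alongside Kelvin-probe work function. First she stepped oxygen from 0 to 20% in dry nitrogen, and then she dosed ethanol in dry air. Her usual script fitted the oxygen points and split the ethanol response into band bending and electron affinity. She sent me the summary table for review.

The split is not yet justified. Her script assumes that oxygen changes only band bending, but on this material resistance and work function can be related non-monotonically, even in dry gas. Molecularly adsorbed oxygen may shift surface dipoles without a matching resistance change, although that explanation is unproven. A forced line would produce affinity shifts whose size and sign depend on which points were included.

She should first plot R and φ separately against oxygen concentration. The reference stands only if both rise reversibly and ln R is linear in φ. If it fails, she should show those data unfitted.

Her ethanol run may still answer the question, because oxygen stayed constant. She should fit it alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. If it is straight, its slope is the better guide. An m near one is consistent with depletion-controlled transport, while one far lower suggests that band bending is insufficient. A proportional dipole contribution could hide in that slope, so without a validated reference she should report affinity changes only as a range.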